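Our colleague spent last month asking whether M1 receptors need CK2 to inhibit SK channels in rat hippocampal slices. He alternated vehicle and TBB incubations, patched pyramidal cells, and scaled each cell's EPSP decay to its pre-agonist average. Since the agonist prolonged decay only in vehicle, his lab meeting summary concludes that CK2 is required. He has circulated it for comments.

The conclusion is premature. CK2 inhibitors can prolong EPSPs independently of SK, leaving little for an agonist to add even as it inhibits the channels. His scaling erases that head start. Not every lab's results agree, so he should check his unscaled baselines.

He should then voltage-clamp cells from both incubations, recording tail currents before agonist, during it and after adding 100 nM apamin. After subtracting the apamin value from the other two, he should divide agonist by baseline. CK2 dependence predicts a ratio nearer 1 with TBB than with vehicle.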